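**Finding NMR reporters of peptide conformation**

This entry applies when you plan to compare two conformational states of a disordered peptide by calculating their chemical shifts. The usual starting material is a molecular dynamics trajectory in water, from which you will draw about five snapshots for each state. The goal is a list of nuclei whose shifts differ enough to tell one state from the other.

Do not choose the solvent model by its agreement with measured amide proton shifts. Explicit waters improve that agreement, yet at this sample size they erase most of the DFT separation between states. This is established for very compact and very extended states of a proline-rich disordered peptide. Findings vary among laboratories, so step 4 is required whenever you use DFT.

1. **Start with SPARTA+, PPM or UCBShift-X.** These empirical programs are much quicker than DFT and distinguish states better, though they cover fewer nuclei.

2. **Score every available nucleus.** Divide the gap between state means by the pooled standard deviation and require more than 3.29. Most will fail, and atom type will not reliably tell you which.

3. **If DFT is needed, name several pilot residues in advance.** Selecting them afterward for good continuum scores would tilt the comparison.

4. **Run the pilot both ways.** Use COSMO with a dielectric constant of 78.4, once alone and once with waters within 4 Å. Keep the snapshots identical so that only the solvent changes. This reveals a loss without explaining it.

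5. **Let the pilot set the model.** A consistent drop with waters means screening in continuum alone and accepting low amide proton shifts. Where useful separation persists or grows, keep the waters. Failure in both models settles nothing, so test other residues.

6. **Verify candidates that waters weaken.** The continuum could be overstating their gaps. Average each fixed peptide snapshot over independent water arrangements until the means stabilize. Accept nuclei that regain separation, and set aside those whose gaps shrink far below the continuum values.

7. **Retain waters where the task requires them.** Absolute amide proton shifts need the hydrogen bonds, a bound water belongs to the structure, and converged averages over many frames smooth out solvent noise. For other work, proceed with the model selected in step 5.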